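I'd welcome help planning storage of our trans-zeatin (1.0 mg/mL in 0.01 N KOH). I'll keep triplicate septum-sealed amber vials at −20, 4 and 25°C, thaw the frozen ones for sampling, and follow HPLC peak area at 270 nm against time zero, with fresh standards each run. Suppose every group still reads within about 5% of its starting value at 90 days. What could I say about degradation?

You could say that trans-zeatin at 1.0 mg/mL in 0.01 N KOH showed no degradation beyond about 5% by HPLC over 90 days in sealed amber vials, whether held at −20, 4 or 25°C.

Peak area tracks the amount of zeatin in solution, and your fresh standards let you check that a change in detector response has not disguised a loss. The triplicates show how much scatter to expect. Differences of a percent or two may well be assay variation, so I wouldn't rank the temperatures on that basis.

With the frozen vials, one might wonder about fine crystals forming and failing to redissolve on thawing. That would remove zeatin from solution and lower the peak, making the stock look more degraded than it was. It would need investigating if the frozen group read low, but yours stays within 5%, as do the two groups that never froze. Precipitation and breakdown together must therefore fit inside that small margin, and the conclusion is unaffected. Bringing the vials to room temperature and mixing before sampling is sufficient.

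Report the mean percentage remaining and its spread at each temperature, along with the number of thaws the frozen vials went through. For routine use, any of the three conditions would be supported for up to 90 days, and 4°C is a convenient choice because the stock needs no thawing.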